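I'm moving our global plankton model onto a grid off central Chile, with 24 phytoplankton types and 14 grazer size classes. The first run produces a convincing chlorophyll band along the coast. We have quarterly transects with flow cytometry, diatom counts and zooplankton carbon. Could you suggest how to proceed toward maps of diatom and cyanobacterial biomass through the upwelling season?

Before making maps, look at how your grazers stop feeding at low food. If they all follow one rule, that convincing band could consist mostly of cyanobacteria. Upwelling and fast growth do not guarantee diatoms, probably because equal protection benefits the small cells that compete best for nutrients.

Make the feeding threshold increase across your 14 classes as T = 0.012·V^0.27 mmol C/m³, taking grazer volume V in µm³. For each class, add up all prey carbon weighted by size preference, subtract T, and set negative values to zero. Call the result X. Use gmax·X/(X + k)·(1 − exp(−ΛX)) for specific ingestion, keeping your maximum rate gmax and half-saturation constant k, with Λ = 1 m³/mmol C. Distribute that intake among the prey.

Then make two otherwise identical runs, one with the coefficient at 0.025, favoring larger plankton, and one with a common threshold. Support for this scaling comes from one regional model, so let your transects decide. Compare group biomass, seasonal succession and zooplankton carbon relative to phytoplankton carbon before tuning anything else.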